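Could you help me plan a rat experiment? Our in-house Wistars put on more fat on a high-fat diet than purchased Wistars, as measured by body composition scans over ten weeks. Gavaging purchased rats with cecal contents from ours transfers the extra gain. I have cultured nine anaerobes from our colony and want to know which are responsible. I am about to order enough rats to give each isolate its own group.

Hold the order and screen in your own colony. Cecal contents carried a whole community into the purchased rats, whereas a lone isolate may need partners they lack.

First, find an antibiotic that abolishes the extra gain in your rats. Sequence feces to confirm that it depletes your candidates while sparing other residents. Vancomycin at 0.25 g/L in drinking water for two weeks is a starting point from mice. Because fat accumulates slowly, verify that suppression lasts through dosing and all ten weeks of diet.

Then treat fresh colony rats, withdraw the drug, gavage one isolate per group daily for eight days, and start the diet. Give saline to two control groups from that colony, one untreated and one antibiotic-treated. Score fat gain as (isolate − antibiotic-only) / (untreated − antibiotic-only), where one means full restoration. Add treated groups receiving all nine isolates or an unrelated commensal to check coverage and specificity.

Buy rats afterward to see whether hits work in another community. Support for this design is limited and comes from mice, so include the nine-isolate pool in your pilot.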